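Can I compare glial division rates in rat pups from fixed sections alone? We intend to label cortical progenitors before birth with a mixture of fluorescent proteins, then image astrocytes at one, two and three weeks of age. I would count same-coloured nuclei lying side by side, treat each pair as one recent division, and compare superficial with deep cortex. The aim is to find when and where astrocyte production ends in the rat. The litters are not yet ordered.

Test that readout before you depend on it. In normal mouse cortex labelled at embryonic day 15, roughly a fifth of labelled protoplasmic astrocytes belong to close sister pairs, or doublets, from postnatal day 4 to 21, even as proliferation drops. Counting them exaggerates late division and masks its concentration in the upper layers. This isn't established for rats, but it is a good reason to check.

1. Give a pilot group EdU repeatedly throughout the 48 hours before fixation, at each of your three ages. A single pulse misses divisions.
2. Confirm labelling in a dividing tissue, such as intestine, from each pup.
3. Identify sisters. Workable starting criteria are a shared colour combination present in under 2% of labelled astrocytes and a separation below 600 µm.
4. Define doublets as sisters closer than the mean nuclear size. That is about 6 µm in mouse, so measure yours and state the threshold.
5. At every age and depth, record the EdU-positive fraction of doublets, the same fraction for single astrocytes, and the share of labelled astrocytes in doublets.
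6. Ask whether most doublets are positive, whether they score well above single cells, and whether their frequency follows overall EdU labelling.

The pilot tells you whether pairs track proliferation. It cannot explain why any persist. In mice, the likely reason is that some sisters stall next to each other, but single cells with two nuclei remain possible. EdU in both nuclei would show recent DNA replication without proving that there are two cells.

If all three conditions in step 6 hold, use pair counts as a rough proxy for the tested ages and depths only. Otherwise, measure the EdU-positive or Ki67-positive fraction of labelled astrocytes, and report doublets separately as a description of where cells sit.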